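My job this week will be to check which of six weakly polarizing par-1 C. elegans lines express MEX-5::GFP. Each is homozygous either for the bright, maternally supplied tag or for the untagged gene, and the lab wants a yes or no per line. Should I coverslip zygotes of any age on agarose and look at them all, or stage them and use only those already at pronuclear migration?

Taking all ages means stressing an impaired system while it is still organizing itself. That can unsettle an outcome that would be stable in a normal specimen, maybe because a fallback is gone. In weak par-1 zygotes, early compression can make the MEX-5 gradient variable, so for a ratio I'd insist on migration having begun before mounting.

Some of my embryos may well be affected. But polarity governs where the protein sits, and I'm only asking whether it's there. The mother has already loaded it, so a tagged embryo will glow whether its gradient is steep or flat, and squeezing can't put GFP into an untagged one. Staging couldn't change a single call. I'll mount all ages in the usual way and score each line for fluorescence.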